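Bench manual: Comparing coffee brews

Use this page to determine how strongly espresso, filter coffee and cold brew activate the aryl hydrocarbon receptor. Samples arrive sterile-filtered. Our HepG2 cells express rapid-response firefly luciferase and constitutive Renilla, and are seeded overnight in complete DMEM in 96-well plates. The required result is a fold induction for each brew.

1. Make treatments in warm calcium- and magnesium-free phosphate-buffered saline (PBS). Dosing in DMEM can bury the response under a background some hundreds of times greater, even from bottles stored in darkness. Adding 10% FBS is unreliable, as its suppression ranges from modest to almost total.
2. Titrate coffee down from 10% by volume, because toxicity and saturation distort comparisons.
3. Prepare triplicate brews, vehicle and positive control, with and without 10 µM CH-223191, to assess AhR dependence. Match water and DMSO everywhere.
4. Aspirate and rinse with PBS to clear residual medium, then dispense 100 µL per well.
5. Allow four hours at 37°C. Inspect before lysing, because cells loosen without calcium.
6. Normalize firefly to Renilla to account for cell differences, then divide by the same-fluid vehicle average.
7. Rerun the main comparisons in pure adult human serum. Its baseline is also low, but the order of agonists can reverse, so name the fluid with every result.
8. Track vehicle in PBS, serum and DMEM across days, because the expected background rests on little replication.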